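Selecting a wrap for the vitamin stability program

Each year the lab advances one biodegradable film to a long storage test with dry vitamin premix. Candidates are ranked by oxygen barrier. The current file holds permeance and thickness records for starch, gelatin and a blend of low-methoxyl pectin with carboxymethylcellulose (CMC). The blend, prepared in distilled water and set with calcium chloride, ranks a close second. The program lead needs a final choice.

Remake the pectin candidate before choosing, because its rank may depend on the salt that supplied its calcium.

1. Replace the chloride with calcium propionate, mole for mole. Use 1.68 g of anhydrous propionate per gram of anhydrous chloride, or 1.27 g per gram of dihydrate. Chloride leaves the blend around pH 3.5 and the pectin half ionized. Propionate gives nearly complete ionization and often a better oxygen barrier, probably through additional calcium bridges. Acetate also serves, but propionate is preferred for inhibiting mold.
2. Retain the established calcium dose, since excess can cause cracks. If none is recorded, take 354 mg of propionate (1.9 mmol) for 3.0 g of pectin and 0.9 g of CMC.
3. Prepare the pectin in 50 mL of water at 80 °C, followed by plasticizer, and the CMC in 25 mL at 70 °C. Blend at 75 °C, so that both are dissolved before meeting calcium.
4. Trickle in the salt, dissolved in 25 mL of water, while stirring briskly to avoid local gelling. Mix at 75 °C for 30 minutes and let it reach room temperature.
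5. Confirm a pH of roughly 4.4–5.0. A reading around 3.5 shows that many binding sites remain protonated.
6. Cast the liquid, using a blade set to about 1.2 mm if needed, because it will be 1.5–2 times as viscous. Give it 18 hours at 40 °C to dry.
7. Measure replicates beside equimolar chloride controls at the program's humidity. This check matters because the advantage has not appeared in every laboratory. Its support comes from dry films containing oleic acid, and moisture or glycerol may change it.
8. Rank all candidates under those conditions by permeance multiplied by thickness, which removes the advantage of thicker specimens. Advance the one with the lowest value.
9. If pectin wins, specify separate moisture protection for the premix, since the film remains a poor water vapor barrier.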